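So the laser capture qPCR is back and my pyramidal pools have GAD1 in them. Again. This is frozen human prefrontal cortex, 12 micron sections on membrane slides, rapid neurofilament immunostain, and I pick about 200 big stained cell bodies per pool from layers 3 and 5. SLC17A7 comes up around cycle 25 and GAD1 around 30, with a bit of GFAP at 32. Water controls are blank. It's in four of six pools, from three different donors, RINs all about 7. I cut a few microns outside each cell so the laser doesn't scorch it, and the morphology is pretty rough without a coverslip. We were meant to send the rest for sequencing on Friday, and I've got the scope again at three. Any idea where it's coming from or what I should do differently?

Your margin is most likely catching bits of neighboring interneurons, and the GFAP also suggests carryover. Five cycles puts GAD1 at roughly 3% of SLC17A7, assuming similar efficiencies.

- At three, pick isolated cells with clear apical dendrites, since large basket cells also stain for neurofilament. A drop of absolute ethanol briefly improves morphology. Let it dry, then cut with a one micron margin at minimum power.
- Collect tight, wide and neuropil-only pools. GAD1 falling with tighter cuts implicates the margin, while sporadic spikes suggest mispicks.
- Run no-RT controls, since water blanks miss genomic DNA.

Before Friday, compare the GAD1 to SLC17A7 ratio with a whole-section scrape. If it's substantially depleted, sequence the pools as pyramidal-enriched. If it isn't, or you're studying interneuron-associated genes, recollect.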